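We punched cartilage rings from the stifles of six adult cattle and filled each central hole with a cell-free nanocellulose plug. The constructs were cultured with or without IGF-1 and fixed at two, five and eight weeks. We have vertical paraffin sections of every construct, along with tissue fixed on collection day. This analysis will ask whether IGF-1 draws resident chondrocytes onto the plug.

Ranking groups by cells per plug is customary, but it can reward deterioration. Cultured cartilage sheds its surface and apparently releases chondrocytes, so a protective factor may lose to its control.

We will therefore score tissue and plug together, blind, in every section. Erosion along the whole articular surface will be graded 0 (smooth), 1 (lamina splendens lost), 2 (moderate superficial erosion) or 3 (complete surface loss), using collection-day tissue to identify preparation damage. Cells on the plug, inside it and spreading over the cartilage will be counted separately.

Each explant will contribute one summary. We will plot erosion and colonization by treatment and week, then compare counts both unadjusted and at similar grades and times. If grades barely overlap, we will report that attraction and release cannot be separated.

Extra cells with extra erosion will suggest release. Fewer cells with smoother cartilage will suggest protection, without excluding attraction. Extra cells without extra erosion will support recruitment, although proliferation could contribute.

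Findings differ between laboratories, and grade matching is unvalidated, so we will check the relationship across our six animals.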